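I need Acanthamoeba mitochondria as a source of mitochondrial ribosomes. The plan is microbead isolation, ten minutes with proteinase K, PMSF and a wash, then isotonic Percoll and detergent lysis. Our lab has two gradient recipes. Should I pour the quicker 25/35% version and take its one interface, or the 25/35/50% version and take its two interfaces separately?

**Best answer:** People will warn you about protease reaching the ribosomes at lysis, but you are inhibiting it and washing it out beforehand.

The choice turns on having a surface digest upstream of a density step. Particles freed from buoyant passengers become denser, and a layer that used to support them may no longer do so. Your mitochondria probably start out carrying light membrane from other organelles. In the quicker gradient, expect the digested ones to fall through the 35% layer, taking most of your ribosomes with them.

Use three layers. After brief proteinase K treatment, intact Acanthamoeba mitochondria gather at 35%/50%, whereas untreated ones, beads or no beads, gather at 25%/35%. Pour 2 mL of 50%, 2 mL of 35% and 4 mL of 25%, and spin beside an untreated control at 42,000 g for 60 minutes at 4 °C. Draw about 2 mL from the lower interface, and hold on to the upper one until you've checked markers and integrity.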